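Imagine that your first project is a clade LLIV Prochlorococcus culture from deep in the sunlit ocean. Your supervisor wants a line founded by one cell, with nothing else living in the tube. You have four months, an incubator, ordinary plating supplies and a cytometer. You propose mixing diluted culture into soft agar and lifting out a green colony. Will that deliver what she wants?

Often it won't, because heterotrophic bacteria come out with the colony. So try growing your cells on a membrane, with helper bacteria underneath. This gives clean clones in LLIV. For other Prochlorococcus clades, that remains unsettled.

Start with a culture in which heterotrophs are a minority, ideally below ten percent. Your base is seawater Pro99 with 0.3% low-melting-point agarose, 1 mM fresh sulfite and 6 mM bicarbonate. Stir in Henriciella at 35°C, to 100,000 cells per millilitre. When it sets, lay down a 0.2 µm polyethersulfone filter.

Now comes the part to remember. Straight away, put on twelve 10 µL drops at just 125 cyanobacteria per millilitre, and dry them completely in the hood. That is roughly one cell per drop, so your colonies will probably be clones. Run heavier spots and a pour plate as controls, seal, and wait four to six weeks.

Can you see purity? No. Test plenty of picks in marine broth, confirm by cytometry before and after scale-up, and replate the dirty ones.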